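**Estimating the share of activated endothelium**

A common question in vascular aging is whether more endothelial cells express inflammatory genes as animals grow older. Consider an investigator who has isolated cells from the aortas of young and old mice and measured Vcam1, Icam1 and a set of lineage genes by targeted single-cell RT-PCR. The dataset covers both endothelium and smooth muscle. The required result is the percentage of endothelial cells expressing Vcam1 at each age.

Such data arise when a thin endothelial lining is digested away from a thick muscular wall and selected transcripts from each cell are preamplified. Even traces become measurable, and the entire endothelial population may register the muscle gene Myh11. Excluding every positive cell can therefore destroy the denominator of the percentage. Omitting the filter also misleads, because smooth muscle can express Vcam1.

The denominator should instead be defined by level. At each age, compare Myh11 Ct in candidates with that in smooth muscle. Where the distributions separate cleanly, take the midpoint of their medians as a threshold. Count Cdh5-positive, Ptprc-negative cells whose Myh11 appears after that threshold or never, and report intermediate cells separately. Corroborate the assignment with endothelial Gpr116 and Eltd1, together with low or absent muscle Lgr6 and Mrgprf.

Divide the number of Vcam1-positive retained cells by all retained cells for each mouse. Recalculate with the threshold displaced by one or two cycles, since a credible age effect should persist. Evidence for this Myh11 background remains sparse, so confirm it in each dataset.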